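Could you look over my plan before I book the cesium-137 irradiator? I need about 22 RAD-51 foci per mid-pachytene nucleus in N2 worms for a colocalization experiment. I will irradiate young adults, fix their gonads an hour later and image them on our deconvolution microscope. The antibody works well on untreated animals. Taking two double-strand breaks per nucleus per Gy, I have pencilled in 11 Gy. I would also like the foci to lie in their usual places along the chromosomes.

Start nearer 24 Gy, and settle the dose with a pilot. Break yields overpredict induced foci about threefold, so 11 Gy would give only about 13 in total. Use dose ≈ (target foci − 5) / 0.7, which includes endogenous foci and applies from roughly 10 to 30 Gy. Results are mixed between labs, so check it as follows.

Give 0, 10, 20, 30 and 45 Gy at 22 to 24 hours after L4, and fix an hour later. Score at least six gonads per dose across two biological replicates. Count mid-pachytene nuclei in deconvolved stacks with 0.2 micrometer steps, skipping heavily stained apoptotic nuclei. For merged tracks, divide length by mean focus diameter. Interpolate the dose giving 22 foci and confirm it in a fresh batch. A shortfall against predicted breaks does not by itself mean your staining failed, and you should report the counts as foci.

Stay at or below 30 Gy if possible, and check that about 80% of foci occupy the outer thirds of traced axes. That bias is essentially gone by 60 Gy.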